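When the enzyme PNGase F strips a sugar from a protein, it turns the anchoring asparagine into aspartate. An antibody binding across that site may then give no signal, possibly because of this change, although the protein remains.

Similarly, software identifies RNA-linked peptides from a list of expected RNA remnants. A list allowing one phosphate per nucleotide can miss the commonest remnant, which carries two, possibly through breakdown of longer pieces. In both cases, an unrecognised form passes for nothing.

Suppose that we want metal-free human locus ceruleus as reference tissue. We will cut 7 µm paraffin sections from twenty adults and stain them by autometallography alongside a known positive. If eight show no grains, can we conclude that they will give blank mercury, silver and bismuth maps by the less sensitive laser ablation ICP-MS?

Here too, absence would rest on narrow recognition, which leaves other forms uncounted.

| Detector | Sees | Can miss |
|---|---|---|
| Antibody | Original site | Altered site |
| Search | One phosphate | Two phosphates |
| Stain | Reactive inorganic deposits | Other metal compounds |

We could therefore certify metal-bearing tissue as blank.

On limited evidence, expect half or more of the eight to map positive, most often for silver. Chemical form probably outweighs sensitivity. Because ablation also misses sparse stainable deposits, use neither as a screen. Run both on adjacent sections and label double negatives "undetected". For double positives, attribute grains to silver only if potassium cyanide pretreatment, under cyanide safety procedures, abolishes staining.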